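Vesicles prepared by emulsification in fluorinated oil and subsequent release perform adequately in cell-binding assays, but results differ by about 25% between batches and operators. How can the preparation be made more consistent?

Start by dosing on measured lipid after release, since variable recovery is the likeliest cause. Use LC-MS or a phosphate assay (in phosphate-free buffer). Fusion and release can deplete PC and dye relative to PG, so fluorescence read against the starting liposomes can underestimate the dose. Then tighten the preparation:

1. Fix the emulsification speed, time, volume, tube, probe depth and temperature, since these determine size.
2. Use single-use aliquots of one lipid mix and one surfactant lot.
3. Standardise incubation time, buffer osmolarity and release, collecting a fixed volume clear of the interface.
4. Purify identically and set acceptance limits, such as diameter within 10% and zeta potential within 5 mV of a released reference batch. If zeta drifts, check the final lipid ratios.

Before making more, have two operators assay the same batch on the same day. Cell assays alone can vary by 15 to 25%, in which case normalising to a reference on every plate will help most.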